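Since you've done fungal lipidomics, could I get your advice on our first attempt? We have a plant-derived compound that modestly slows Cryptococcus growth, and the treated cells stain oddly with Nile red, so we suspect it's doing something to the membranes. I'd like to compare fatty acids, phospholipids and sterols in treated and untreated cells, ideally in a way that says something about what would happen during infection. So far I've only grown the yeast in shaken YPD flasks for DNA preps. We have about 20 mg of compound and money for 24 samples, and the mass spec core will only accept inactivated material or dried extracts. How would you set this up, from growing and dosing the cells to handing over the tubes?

I'd compare vehicle and compound in RPMI-MOPS at 37°C, in both air and 5% CO2, since host CO2 levels alter cryptococcal lipids and drug susceptibility. Five independent cultures per group use 20 samples, leaving two extraction blanks and two pooled QCs. Confirm that the price covers all three lipid classes, as sterols and total fatty acids usually need separate runs.

1. Pilot the dose in 96-well plates in both atmospheres, aiming for 20 to 30% growth inhibition against vehicle in the same atmosphere. Some lipid synthesis inhibitors are much more potent in CO2, so a dose chosen in air could stop growth there. Use RPMI with 165 mM MOPS at pH 7.0, without serum or Tween 80, because both contribute lipids.
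2. Budget the compound. Ten 25 mL treated cultures at 40 µg/mL consume 10 mg. Keep DMSO identical throughout, at 0.5% or less.
3. Wash overnight YPD cultures from separate colonies, inoculate vented flasks at OD600 0.1, and shake until growing steadily in each atmosphere. Split, dose at about OD 0.3, and harvest roughly two doublings later, before growth plateaus.
4. Collect about 100 million cells per sample, checking yield in a practice run. Wash twice with cold 150 mM ammonium bicarbonate, count, snap-freeze and store at −80°C. Spin harder if encapsulated cells pellet loosely.
5. Add the core's internal standards, bead-beat in cold methanol with 0.01% BHT, and extract with MTBE, methanol and water at 10:3:2.5. Use glass with PTFE-lined caps, and randomize the order.
6. Split the upper phase for phospholipid LC-MS, fatty acid methyl ester GC-MS and saponified sterol GC-MS. Dry under nitrogen and deliver on dry ice.

Work at BSL-2 until you have validated inactivation by plating solvent-free practice extract. Ask for triacylglycerols and steryl esters too, because Nile red mainly reports lipid droplets.

If you can't shake in CO2, use shallow static cultures for all groups. If the pilot shows no atmosphere effect, I'd keep CO2 and replace the air groups with a lower dose and a growth-matched fluconazole control, which helps separate specific effects from slow growth.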